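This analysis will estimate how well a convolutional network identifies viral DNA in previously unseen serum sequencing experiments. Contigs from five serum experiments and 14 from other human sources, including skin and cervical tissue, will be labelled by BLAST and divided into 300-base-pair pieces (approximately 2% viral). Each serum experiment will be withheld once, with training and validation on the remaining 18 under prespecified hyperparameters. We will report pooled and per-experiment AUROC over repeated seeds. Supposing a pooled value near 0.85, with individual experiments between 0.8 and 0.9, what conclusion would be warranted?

A viral molecule reaches the final score only if it is sequenced, assembled into at least 300 bases and given a label. Scarce viruses drop out at assembly, while those too divergent for BLAST are excluded or mislabelled. This defines the population being tested, but does not undermine performance on assembled, recognisable sequences.

The surviving pieces then travel with their experiment, so fragments of one contig cannot straddle training and testing. Prespecified hyperparameters also keep the withheld data out of tuning. Related viruses may occur on both sides, but they would recur in future serum experiments too, making this a fair part of the task.

Finally, scores from five separately trained models are pooled. Differences in calibration and viral prevalence could distort that figure, but a large distortion would separate it from the individual results. A pooled 0.85 within a range of 0.8 to 0.9 shows little sign of that.

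The warranted conclusion is that the network generalises usefully to unseen serum experiments processed similarly, ranking a BLAST-labelled viral piece above a nonviral one about 85% of the time. At 2% prevalence, this supports prioritising candidates for confirmation. It does not establish detection of novel viral families or performance in other tissues.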